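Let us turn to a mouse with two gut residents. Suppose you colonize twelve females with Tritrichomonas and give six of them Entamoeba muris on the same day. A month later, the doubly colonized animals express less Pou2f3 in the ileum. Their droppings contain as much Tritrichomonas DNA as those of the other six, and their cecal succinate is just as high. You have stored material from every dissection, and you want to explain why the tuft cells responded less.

You may be tempted to say that the stimulus was equal and the host was suppressed. But droppings and succinate can both look unchanged while the cecal population falls, and that population is what tuft transcripts follow. So run Tritrichomonas ribosomal DNA qPCR on cecal contents, since ileal contents amplify erratically. Then plot Pou2f3 against cecal copies, one point per mouse. A line shared by both groups supports a burden explanation, though only by correlation. If the groups separate at matching burdens, you have reason to seek another mechanism.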